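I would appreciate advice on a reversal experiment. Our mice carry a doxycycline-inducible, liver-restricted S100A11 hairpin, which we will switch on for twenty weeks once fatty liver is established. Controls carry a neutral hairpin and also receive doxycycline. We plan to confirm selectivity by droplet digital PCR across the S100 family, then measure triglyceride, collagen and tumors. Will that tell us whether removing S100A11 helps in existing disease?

Your design needs a protein measurement in the treated animals. Keeping S100A11 suppressed in liver can partly deplete S100A10 protein while its mRNA stays normal. Digital PCR cannot see that, however precise it is, and a few days of silencing in cells can miss it too. The evidence comes from a single model and the mechanism is unknown, so find out whether it happens in yours.

1. Collect seven or eight livers per group a month after induction. Do not abandon the experiment if fat is unchanged, since improvement can take months.
2. Assay S100A11 and S100A10 in each liver by both PCR and western blot, using antibodies that do not cross-react.
3. Normalize to reference genes or protein loading, then divide by the neutral-hairpin mean. If only S100A10 protein drops, suspect a post-transcriptional effect. If its mRNA drops too, consider hairpin cross-targeting or altered transcription.
4. Repeat at twenty weeks, because knockdown can weaken over time.
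5. If S100A10 is reduced, add mice in which it alone is silenced, matching the diet, schedule and degree of depletion. Labs disagree about whether this lowers or raises liver fat. This group tells you whether the secondary loss is more likely to inflate or mask your triglyceride benefit.
6. Avoid subtracting one group's effect from the other's, since the two losses may interact. Test attribution by returning S100A10 to control levels during S100A11 silencing, and repeat with another hairpin.
7. Analyze tumor counts and volumes separately, as one can change without the other.

Unless S100A10 proves intact or has been restored, report the effects of inducing the hairpin, together with the steatosis response in the S100A10-only mice. Explain that S100A10 loss could supply part of any collagen reduction and, because it promotes tumors in fatty liver, could offset protection. Flat tumor counts would not rule out a role for S100A11.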